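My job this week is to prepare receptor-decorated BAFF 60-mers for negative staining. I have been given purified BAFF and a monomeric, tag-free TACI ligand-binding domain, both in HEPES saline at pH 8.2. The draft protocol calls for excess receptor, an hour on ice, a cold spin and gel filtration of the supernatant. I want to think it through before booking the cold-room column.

Could the spin cost me the complex? That happens when BAFF 60-mer is mixed with bivalent atacicept, where the complex precipitates on ice and the pellet must be warmed to recover it. My receptor, however, is a monomer with one binding site and no Fc, so it cannot link particles together. I have no reason to change the draft. I will incubate on ice, spin cold, load the supernatant and collect the early peak. After confirming both proteins by SDS-PAGE, I will stain grids as usual.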